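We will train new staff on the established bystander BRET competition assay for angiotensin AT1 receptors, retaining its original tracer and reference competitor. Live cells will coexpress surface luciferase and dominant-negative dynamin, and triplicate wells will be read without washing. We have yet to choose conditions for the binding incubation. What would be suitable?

Review. Exposing living cells to a ligand raises the question of whether it changes the amount of target as well as its occupancy. The import inhibitor importazole, for example, can reduce a tagged protein's overall abundance and so exaggerate its exclusion from the nucleus. In this assay format, low doses of ICI118,551 raise the β2-adrenergic signal at room temperature despite the dynamin block, possibly through receptor delivery.

That distortion requires a receptor and competitor that provoke such a response. You are using the established AT1 assay with unchanged ligands, and it gives ordinary curves at room temperature. Incubate on the bench, subtract the tracer-free ratio, normalize to tracer alone and fit as usual.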